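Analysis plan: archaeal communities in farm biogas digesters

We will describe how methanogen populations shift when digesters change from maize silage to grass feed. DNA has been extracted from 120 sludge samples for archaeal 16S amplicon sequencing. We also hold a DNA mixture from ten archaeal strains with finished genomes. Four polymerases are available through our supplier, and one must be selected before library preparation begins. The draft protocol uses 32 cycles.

The natural first choice would be the enzyme with the highest advertised fidelity. That rating covers base misincorporation, and denoising reduces base errors roughly tenfold anyway. It does not predict chimeras, which form when incomplete products prime on related templates. These can differ severalfold between enzymes, and those that escape filtering could pass as new methanogens. Selection will therefore rest mainly on measured chimera formation.

1. We will amplify the strain mixture and three sludge extracts with every enzyme at 24, 28 and 32 cycles, recording yield.
2. From the known 16S sequences, we will generate all two-parent chimeras. A mixture read will be flagged if it is at least three bases closer to one of these than to any reference.
3. The chimera percentage will be 100 × flagged reads / total reads.
4. Unflagged reads will supply base error rates before and after denoising.
5. We will record what share of flagged reads our routine caller detects.

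We will adopt the least chimeric enzyme with acceptable denoised errors and sludge yield, using the fewest cycles that supply enough library.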